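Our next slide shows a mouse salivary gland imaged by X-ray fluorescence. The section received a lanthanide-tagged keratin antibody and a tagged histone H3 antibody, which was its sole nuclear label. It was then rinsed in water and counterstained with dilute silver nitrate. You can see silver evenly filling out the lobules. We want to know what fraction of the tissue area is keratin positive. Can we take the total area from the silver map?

Yes, we can. You would worry if silver nitrate had followed an iridium DNA intercalator, because those stains can form flakes that put false signal into both the outline and the nuclear image. But our nuclei were labeled through histone H3 alone. This section has no iridium for silver to precipitate with, so there is no reason to abandon the counterstain. Threshold the silver map, check the mask against the image as you always would, and divide the keratin-positive area inside it by the total mask area.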